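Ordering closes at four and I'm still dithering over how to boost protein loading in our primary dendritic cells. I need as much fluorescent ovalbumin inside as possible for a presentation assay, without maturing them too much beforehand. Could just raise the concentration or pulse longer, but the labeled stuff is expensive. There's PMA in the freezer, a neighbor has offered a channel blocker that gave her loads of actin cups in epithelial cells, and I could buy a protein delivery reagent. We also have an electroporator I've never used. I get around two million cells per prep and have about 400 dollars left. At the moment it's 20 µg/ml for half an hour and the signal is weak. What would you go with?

I'd raise the concentration and pulse longer in a small volume, and spend the money on ovalbumin. Immature dendritic cells are already very good at taking it up, and 20 µg/ml for 30 minutes is a light pulse.

Before four, order more labeled ovalbumin, ideally Alexa Fluor 647 because FITC dims in endosomes, plus low-endotoxin unlabeled ovalbumin if the budget stretches. T cells don't need the label, so the presentation wells can use unlabeled protein at 0.1 to 1 mg/ml. Avoid ordinary crude ovalbumin, whose endotoxin can mature the cells.

For the next prep, I would do this:

1. Put 100,000 cells in 50 µl of complete medium per well of a round-bottom 96-well plate. At 100 µg/ml, each well uses only 5 µg of protein.
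2. Compare 20, 100 and 200 µg/ml for 30 minutes and two hours at 37 °C. Those six wells need 32 µg in total. My bet is 100 µg/ml for two hours.
3. Include a no-ovalbumin well and a top-dose well on ice to measure autofluorescence and surface binding.
4. Wash three times in cold buffer and read by flow cytometry with a viability dye.
5. Check CD86 and MHC II in spare wells the next morning against untreated and LPS-treated cells, since maturation takes hours to show. Pipette gently, as handling alone can trigger it.

Skip the PMA, which activates the cells. I'd also pass on the blocker, since cups can pile up by stalling or failing to close, without bringing in any more protein. Its effect on your cells is unknown, so if you do try it, compare washed ovalbumin signal with and without it before counting on a gain. Delivery reagents and electroporation send protein into the cytosol, bypassing normal cross-presentation. Electroporation is worth learning if you simply want MHC I loading, but expect to sacrifice a prep or two optimizing it.

If the signal stays weak, check whether the cells are already mature, because that shuts down macropinocytosis. Include a peptide-pulsed control in the presentation assay, and judge by the T cell response, since even dim cells can present well.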